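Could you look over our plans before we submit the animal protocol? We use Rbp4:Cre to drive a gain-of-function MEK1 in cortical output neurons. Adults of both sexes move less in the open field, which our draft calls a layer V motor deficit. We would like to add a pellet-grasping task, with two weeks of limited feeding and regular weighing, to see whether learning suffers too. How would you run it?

Change the feeding plan before you submit. Your driver also targets liver, which becomes enlarged with this allele, and routine limited feeding can kill these mice. Weighing may give no warning, since the extra liver could obscure tissue loss.

Begin by examining a few mutants and littermates for hepatic recombination and relative liver weight. For the task, allow a week or more of home-cage sucrose pellets, then two days each of habituation and shaping. Write in unrestricted chow for everyone, except for 2-4 hours preceding one 5-minute session per day. Try the shortest interval first, particularly in females, where the schedule still needs piloting. Specify daily condition scoring, with fasting stopped and a veterinarian consulted for any sick animal.

Include mice that make at least 20 shaping reaches, analyze the fraction of attempts that succeed, and check that controls get better.

I would also revise the draft to say "lower spontaneous activity, possibly related to liver pathology." That explanation is unproven, but your littermates cannot exclude it. To keep the layer V claim, reproduce the effect with a Cre-dependent virus injected into cortex.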